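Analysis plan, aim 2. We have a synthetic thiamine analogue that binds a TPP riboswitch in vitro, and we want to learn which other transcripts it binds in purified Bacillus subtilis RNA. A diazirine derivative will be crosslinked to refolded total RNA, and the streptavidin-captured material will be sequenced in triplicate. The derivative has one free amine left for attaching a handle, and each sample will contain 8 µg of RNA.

The amine will carry a small alkyne. We will irradiate at 365 nm, precipitate the RNA, and only then click on desthiobiotin azide, accepting the loss of about half the material. A preinstalled tag would spare that loss, but it or its linker appears to contact RNA weakly, and crosslinking can fix enough background to conceal real targets even when free ligand competes successfully. Enrichment will be tested against an identically processed diazirine-alkyne probe lacking the ligand. Because evidence for this design is narrow, we will first compare riboswitch and unrelated transcript recovery by RT-qPCR.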